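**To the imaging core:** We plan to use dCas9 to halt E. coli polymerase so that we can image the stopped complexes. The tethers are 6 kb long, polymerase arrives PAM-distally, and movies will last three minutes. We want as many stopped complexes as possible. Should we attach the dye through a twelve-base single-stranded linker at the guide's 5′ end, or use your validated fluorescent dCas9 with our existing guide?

**Reply:** The first option leaves slack nucleic acid at the spot where a moving enzyme starts undoing base pairs. Slack there probably eases the first step of separation. Your polymerase removes the guide from its 5′ end, so the linker should cost you stopped complexes, and you might mistake the vanishing spots for bleaching.

Use the fluorescent protein, with a guide that begins at its spacer. An unpaired 5′ extension weakens the block from this direction, by an amount that would need measuring for your linker. Even without one, expect about 40% of polymerases to get through. For a better yield, add a six- or seven-nucleotide inverted repeat that pairs with the displaced DNA strand, bridging the bubble, and check it against plain and unpaired-tail guides before booking a long session.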